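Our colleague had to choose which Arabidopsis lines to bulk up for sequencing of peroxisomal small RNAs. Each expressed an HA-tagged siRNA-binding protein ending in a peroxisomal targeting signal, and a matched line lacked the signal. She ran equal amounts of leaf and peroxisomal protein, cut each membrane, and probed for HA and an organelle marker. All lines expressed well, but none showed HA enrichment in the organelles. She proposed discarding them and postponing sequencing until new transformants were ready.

This screen could throw away working lines. It expects the fusion to build up like a resident enzyme, yet an HA-tagged carrier can remain plentiful in leaf extract and scarcely register in peroxisomes while bringing RNA in efficiently. Switching to an antibody against the carrier may not help. The behavior is documented for very few proteins and its cause is unsettled, so her lines need a direct test.

She should select on delivery of an siRNA the protein is known to bind. That means preparing peroxisomes from candidates and the signal-free control side by side, in biological replicates, each from about 20 grams of leaves that have never been frozen. After confirming that all leaf extracts contain the siRNA and that marker recovery is similar, she should advance lines whose peroxisomes contain it while the control's do not.

The fusion also needs its own blot, loaded more heavily than the marker blot, with amounts chosen by titration and stated. A line that delivers the siRNA deserves sequencing however faint that band remains.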